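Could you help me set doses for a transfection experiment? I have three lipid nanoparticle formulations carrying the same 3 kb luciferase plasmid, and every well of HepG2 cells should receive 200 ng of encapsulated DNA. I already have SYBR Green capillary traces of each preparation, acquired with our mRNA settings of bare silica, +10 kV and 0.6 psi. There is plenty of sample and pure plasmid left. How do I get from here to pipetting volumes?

You will need new traces first. At your settings, free plasmid travels with the stained particles, even though free mRNA separates. Counting that hidden DNA as encapsulated would underdose the wells receiving your most poorly loaded formulation. The essential change is to suppress electroosmotic flow and reverse the voltage.

1. Take a 50 µm silica capillary, 40 cm overall and 30 cm to the window. Replace the NaOH rinse with one minute of dynamic neutral coating solution.
2. Load 25 mM Tris, pH 8.0, with SYBR Green at 1:10,000.
3. Keep one aliquot of each formulation intact. Treat others with 10–50% propanol for ten minutes at room temperature, and use a level beyond which no more DNA is released. Avoid Triton, whose micelles might interfere.
4. Stain each aliquot with 10% by volume of 1:100 dye, and inject for 10 seconds at 1 psi.
5. Separate at **−10 kV with 0.6 psi forward pressure**, exciting at 488 nm and detecting at 520 nm. Look for free plasmid around 2–3 minutes and particles around 4–7.5 minutes. Adjust the voltage-to-pressure ratio if they crowd together.
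6. Verify that spiked plasmid raises the first peak proportionally and that disruption moves signal into it.
7. Read that peak against matrix-matched plasmid standards and correct for dilution. Intact aliquots give free concentration, and disrupted aliquots give total concentration. Do not substitute shares of peak area, because shielded DNA is dimmer by an amount that depends on the formulation.

With concentrations in ng/µL, your volume per well in µL is **200 / (total − free)**.

Experience with this separation covers only a few formulations, so check recovery, linearity and detection limits with your own material before dosing. The early peak may also include DNA–lipid complexes outside the particles, which this calculation treats as unencapsulated.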